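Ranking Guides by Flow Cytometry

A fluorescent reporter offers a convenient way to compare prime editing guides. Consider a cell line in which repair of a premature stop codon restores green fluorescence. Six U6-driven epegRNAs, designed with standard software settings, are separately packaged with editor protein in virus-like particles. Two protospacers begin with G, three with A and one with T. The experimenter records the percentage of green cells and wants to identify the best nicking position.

Four of these protospacers lack an initial G, so the software may have lengthened their spacers to 21 nucleotides by adding one. Nicking position would then be confounded with spacer length. Guide tends to be the scarce component of a particle, and an overhanging G probably impairs its loading further. The recipient cell makes no replacement. Some targets lose around three- to fivefold in editing, enough to reorder a ranking.

Inspect the constructs first. Rebuild every lengthened spacer as the 20 bases immediately upstream of the PAM, even when the first is T. Ideally, also make a version with G replacing base one. Verify that neither vector nor overhang restores the extension.

Prepare all particles together, retaining the long versions as comparators, and apply replicated dilutions at equal particle numbers. Divide green cells by all live single cells, subtract untreated background, and rank below the plateau. Confirm the leaders by sequencing. Neither short design is known to win consistently, and few targets have been examined, so each position needs its own comparison.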